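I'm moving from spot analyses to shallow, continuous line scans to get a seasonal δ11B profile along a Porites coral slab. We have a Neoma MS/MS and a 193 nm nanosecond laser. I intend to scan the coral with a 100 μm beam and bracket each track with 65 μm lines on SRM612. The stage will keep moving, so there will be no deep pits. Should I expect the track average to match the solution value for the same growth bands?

Scan both coral and glass with an 80 μm beam and identical laser settings. With the sizes you propose, expect the average to read high. On the Neoma MS/MS, δ11B rises when the carbonate beam exceeds the glass beam, in shallow transects as well as spots. Down-hole fractionation is therefore an unlikely cause, and moving the stage won't protect you. Don't plan around the fall that a plasma-loading model predicts.

1. Use about 4.5 J/cm², 12 Hz and the same scan speed for both materials.
2. Look for roughly 40 mV of 11B or more, where reproducibility is typically better than 1‰.
3. To check your set-up, leave the glass at 80 μm and scan a homogeneous, boron-rich carbonate standard at half, equal and double the area. Interleave three lines each at about 57, 80 and 113 μm.
4. Compare every size with the accepted δ11B, so that the matched lines are tested too.

Once the matched lines agree within uncertainty, run the whole slab and its brackets at 80 μm.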